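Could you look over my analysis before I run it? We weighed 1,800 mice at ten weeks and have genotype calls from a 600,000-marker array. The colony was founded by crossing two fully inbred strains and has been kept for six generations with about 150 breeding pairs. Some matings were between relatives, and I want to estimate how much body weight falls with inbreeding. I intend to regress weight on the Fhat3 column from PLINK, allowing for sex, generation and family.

Fhat3, also called F_UNI, suits this colony. It runs into trouble when the responsible recessive alleles are rare, as they appear to be in outbred humans. Chance homozygosity at common markers then says little about the causal sites and dilutes the slope, so the genome fraction in runs of homozygosity over 1.5 Mb works better.

Your mice, however, descend from two inbred strains. Every allele that differs between the founders started at a frequency of one half, and six generations at that colony size will leave it common. Apart from a few new mutations, the causal variants are therefore common and closely tracked by your markers.

Go ahead as planned. Keep the well-called, polymorphic autosomal SNPs, run `--ibc`, and regress weight on Fhat3 with sex and generation, using random effects for litter and relatedness. Report the slope and its confidence interval as the change per unit inbreeding.

Evidence on which estimator works best is mixed, so check the premise by plotting the allele frequencies of your informative markers. They should cluster around one half.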